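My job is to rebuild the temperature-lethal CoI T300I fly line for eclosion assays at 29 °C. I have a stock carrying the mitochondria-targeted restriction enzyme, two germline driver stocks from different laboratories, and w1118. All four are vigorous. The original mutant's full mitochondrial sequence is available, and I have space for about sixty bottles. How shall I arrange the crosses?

Either direction of cross would bring driver and enzyme together, but the direction also decides which genome receives the mutation. That matters whenever a phenotype is the joint work of two variants. If the second causes no trouble by itself, suitable and unsuitable stocks look equally vigorous, and choosing by convenience is a gamble.

Whichever females I start with will fix every other mitochondrial gene for good. With the wrong ones, I could spend months obtaining a perfect T300I line that ecloses normally, and then blame the incubator.

The relevant fact, which I could never deduce from looking at the flies, is that T300I is lethal with leucine 109 in CoIII and rescued by proline. Proline is the usual residue, so w1118 is a poor bet. The original donor was a driver stock, but that doesn't vouch for mine.

I'll sequence the mitochondrial coding region of all four cultures and take the closest match to the original that is homoplasmic for leucine. If none qualifies, I'll request the original lineage. If a driver qualifies, its virgins go to enzyme-bearing males, and their female descendants carry every later cross. I'll keep the donor as a control, verify both sites and homoplasmy, and try a small batch at 29 °C first.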